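Fluorescent tags are meant to show where a protein lives. In nematode neurons, however, mNeonGreen collects into spots on its own, probably as aggregates, and can lend its partner a false address. Any attachment used to detect a molecule may also contribute properties that get credited to that molecule.

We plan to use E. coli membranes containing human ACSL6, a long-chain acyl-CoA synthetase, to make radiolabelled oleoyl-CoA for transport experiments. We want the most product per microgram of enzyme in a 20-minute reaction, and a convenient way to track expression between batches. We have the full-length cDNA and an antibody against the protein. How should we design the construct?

Tracking invites a tag, and a tag can make new contacts or hinder existing ones. Where the microscopist risks a false location, we risk a slow catalyst, with poor yields blamed on the enzyme itself.

A short C-terminal tag can reduce ACSL6 activity roughly tenfold compared with an N-terminal one, probably by obstructing closure of the catalytic site. Reports conflict, so verify this locally. Relocation may not cure a self-aggregating fluorophore, but it is the first choice here.

1. Place hexahistidine and a short linker before the full-length protein, and also try a version lacking about the first 40 residues, which can be more active.
2. Put a stop codon immediately after the last native residue, excluding any vector tag.
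3. Prepare untagged and empty-vector membranes separately.
4. Measure rates below 20% conversion, subtract the empty-vector rate, and divide by the amount detected with the ACSL6 antibody.
5. Adopt the tagged construct if it keeps pace with untagged enzyme, and otherwise use untagged.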